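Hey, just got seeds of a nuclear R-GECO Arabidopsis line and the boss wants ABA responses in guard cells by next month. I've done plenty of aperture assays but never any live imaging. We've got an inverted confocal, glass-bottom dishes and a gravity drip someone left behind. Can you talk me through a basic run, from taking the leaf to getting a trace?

Use your aperture assay prep, stuck down so it can't move, and aim for five minutes of baseline followed by thirty in ABA.

Take an expanded leaf from a well-watered plant aged three to five weeks, so sow now. Press the lower surface onto a thin, tacky film of silicone medical adhesive in the dish, then gently scrape away the upper tissue with a razor. Cover immediately with 50 mM KCl, 20 µM CaCl₂, 1% sucrose and 10 mM MES-Tris at pH 6.15, and leave in the light for two to three hours. Without adhesive, hold an ordinary peel under mesh and a small weight.

For recording, make the same buffer without CaCl₂, since even 20 µM can drive nuclear spikes that look like ABA responses. Switch just before the baseline, as long spells without calcium could weaken responses.

Clean the drip and join two reservoirs near the dish, one with 10 µM ABA and one with matching solvent, both in recording buffer. Run about 1 mL per minute, with suction removing the overflow. Test with dye first to time the arrival and catch leaks above the objective. If the drip misbehaves, rinse into recording buffer by hand, take the baseline and gently pipette in an equal volume of 20 µM ABA instead.

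With a 20× or 40× objective, excite at 561 nm and collect about 580 to 630 nm to avoid chlorophyll. Use low laser power, open the pinhole to two or three Airy units and take a 512 × 512 frame every five seconds, saving transmitted light for apertures. Resting nuclei are dim, so leave room for severalfold brightening. Pick open stomata, avoid blue light, which can brighten R-GECO artificially, and settle under flow in full buffer for ten minutes before switching. Finish with 10 mM CaCl₂ as a positive control.

In Fiji, correct any drift, outline each nucleus and use Multi Measure. Subtract background and plot (F − F₀)/F₀, taking F₀ from quiet baseline. Expect irregular spikes and some silent cells. Others may fire unprompted, so compare against solvent-only runs, using a fresh dish each time and at least three plants. Spend your first session just getting a steady baseline and a calcium response, comparing the two buffers over a full run to see whether omitting calcium quiets your line.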